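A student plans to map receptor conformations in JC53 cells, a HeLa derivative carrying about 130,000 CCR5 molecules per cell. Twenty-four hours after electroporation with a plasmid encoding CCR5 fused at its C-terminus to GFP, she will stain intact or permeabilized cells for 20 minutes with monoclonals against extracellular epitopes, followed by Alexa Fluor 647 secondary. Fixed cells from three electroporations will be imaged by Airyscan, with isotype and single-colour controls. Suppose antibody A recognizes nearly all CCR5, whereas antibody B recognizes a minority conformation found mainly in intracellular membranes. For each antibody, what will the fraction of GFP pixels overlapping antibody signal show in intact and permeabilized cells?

I first wonder whether staining runs short of antibody or time. Assuming roughly 5 µg/mL in 100 µL, there are about 2 × 10¹² antibodies against 10¹⁰ to 10¹¹ receptors on 100,000 cells, allowing for overexpression. At around 30 nM, a typical association rate gives a binding time of about five minutes, so 20 minutes should label accessible receptors well.

Could GFP redistribute the receptor? To overturn the pattern, it would have to nearly eliminate either the surface or the internal pool. C-terminally tagged CCR5 generally reaches the surface and internalizes, and at 24 hours ongoing synthesis should also populate the ER and Golgi. A modest shift would change the percentages, but both antibodies face the same distribution.

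Then I consider what a pixel contains. Spreading 130,000 untagged receptors over roughly 2,000 µm² gives 65 per µm², or about one to four per resolved patch of membrane, with tagged receptors added on top. Antibody bound to a neighbour, tagged or not, can therefore make a GFP pixel positive. In a crowded internal compartment with 20 receptors per patch, a 10% conformation could mark nearly 90% of patches. This can lift B's overlap well above its molecular share, but it still locates B correctly, and surface regions where B is rare should remain mostly negative. Antibody signal outside GFP pixels doesn't enter this fraction.

I expect A to give substantial but partial overlap in intact cells, covering the surface GFP and missing the interior, and to approach complete overlap after permeabilization. B should give low overlap in intact cells and a clear rise after permeabilization, concentrated in internal membranes and remaining below A overall. These values describe how much of the GFP-positive area contains each epitope, rather than the percentage of receptors in each conformation.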